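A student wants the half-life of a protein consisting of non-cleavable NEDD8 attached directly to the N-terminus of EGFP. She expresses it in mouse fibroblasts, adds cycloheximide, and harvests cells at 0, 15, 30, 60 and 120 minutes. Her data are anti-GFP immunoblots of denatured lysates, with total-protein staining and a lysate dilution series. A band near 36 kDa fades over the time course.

Question 1. When does this type of construct give a misleading picture of degradation?

It misleads when its fluorescence in mammalian cells is used to stand for its amount. Without a spacer after NEDD8, the fusion emits so little light that cytometry overlooks most changes in protein level. A fluorescence experiment would need a spacer and a check of brightness per unit of protein.

Question 2. Does the student need a new construct?

She does not, because her measurements come from antibody binding to denatured protein. That signal does not depend on whether the GFP ever fluoresced. The band is at the expected size for the intact fusion, and any free GFP would run separately, near 28 kDa.

Question 3. How should she obtain the half-life?

She should analyze the chase in the ordinary way. After using the dilution series to confirm linearity, she subtracts background, normalizes each fusion band to total protein, and divides by the time-zero value. She then fits the quantifiable points to exp(−kt) and reports ln(2)/k, with uncertainty from independent chases.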